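A size-exclusion column is meant to tell me how big a protein is, and hence how many subunits it has. My reading warns that six subunits can elute like four, because compactness or dissociation offsets the extra mass. If a crystal structure also says four, the mistake looks like confirmation.

I take from this that one coordinate can fit several species, and that I'll tend to pick the one I expect.

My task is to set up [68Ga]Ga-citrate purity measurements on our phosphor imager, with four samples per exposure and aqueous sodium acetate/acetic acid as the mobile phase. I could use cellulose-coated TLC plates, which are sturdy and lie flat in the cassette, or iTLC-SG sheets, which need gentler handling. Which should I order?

A spot near the front would be my apparent four-subunit peak, welcome and therefore unquestioned. Any free gallium there would push purity upward. The protein case can't tell me whether it gets there, but on Whatman paper in this buffer it can, splitting between Rf 0.2 and the product's 0.95. That finding isn't consistent among labs, and plates aren't paper. Still, both are cellulose, so I suspect them. A lane of generator eluate alone would settle it.

I'll order iTLC-SG and use 0.1 M each of sodium acetate and acetic acid. Before measuring batches, I'll image eluate and product separately, looking for single spots near 0.1 and 0.9 respectively. For each batch I'll also develop a strip in acid-citrate-dextrose solution A and take its origin counts as colloid, without subtracting them again from the acetate result.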